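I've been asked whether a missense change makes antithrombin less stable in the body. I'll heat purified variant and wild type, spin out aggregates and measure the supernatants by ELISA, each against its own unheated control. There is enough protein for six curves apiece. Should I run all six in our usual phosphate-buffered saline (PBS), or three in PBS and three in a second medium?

Unequal antibody binding is the obvious worry, but normalising each protein to itself takes care of that. What bothers me more is asking about life in the body from one undemanding condition. A weakness that shows only under load stays hidden however often I repeat the unloaded test. Cholesterol-fed zebrafish larvae are like this: their fatty livers look consistently dark only after two days of fasting, possibly because fat moves into the liver.

My missing load would be the other macromolecules, which crowd proteins and favour aggregation. Six PBS curves could give me a very precise false negative.

A variant of the related C1-inhibitor can match wild type in buffer yet be less stable in the polysaccharide Ficoll, probably through crowding. For antithrombin that is only a suspicion, so I'll split the material and find out. I'll heat both proteins at 250 μg/ml for two hours across a temperature range, in triplicate, with and without 30% Ficoll, and see whether the gap between their midpoints widens.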